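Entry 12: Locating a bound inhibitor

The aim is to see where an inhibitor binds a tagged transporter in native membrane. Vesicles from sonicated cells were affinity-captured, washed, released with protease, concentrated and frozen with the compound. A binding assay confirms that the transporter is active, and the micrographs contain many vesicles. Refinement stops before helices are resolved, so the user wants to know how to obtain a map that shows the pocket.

Add size-exclusion chromatography after protease release, and make new grids from the void peak. Locating an inhibitor requires accurate particle alignment, which can fail in affinity-only samples despite extensive washing. The likely cause is background from small proteins and fragments that cannot be seen individually. These lag behind on the column, whereas a concentrator keeps any that exceed its cutoff.

1. Reduce fresh eluate to 0.5 ml in a 100 kDa filter at 4 °C, and clear it at 10,000g for 2 minutes.
2. Load a Superose 6 Increase 10/300 column equilibrated in elution buffer, and collect the void near 8.5–9 ml.
3. Restore the inhibitor concentration, bring the pool down to about 30 µl, and vitrify at once.

If recovery is low, look for very small vesicles in later fractions. A trace dominated by the void does not show that the input was clean, since scattering inflates vesicle absorbance. This remedy is not established across proteins, so compare class averages with those from untreated eluate at equal vesicle concentration and similar ice thickness before resuming refinement.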